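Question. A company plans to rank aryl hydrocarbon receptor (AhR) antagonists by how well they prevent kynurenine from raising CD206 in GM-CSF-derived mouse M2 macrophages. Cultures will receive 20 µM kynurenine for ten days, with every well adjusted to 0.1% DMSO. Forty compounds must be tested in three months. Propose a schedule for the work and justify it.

Model answer. Solvent effects should not distort the ranking, because all wells contain equal DMSO.

The schedule depends on a different assumption, that the substance added is the substance acting ten days later. Cells have ample time in such an assay to process a metabolite, and its product may signal through an unrelated receptor.

These macrophages convert kynurenine to quinolinate, the likely mediator of the CD206 rise. It is proposed to act through NMDA receptors, Foxo1 and PPARγ, although an AhR contribution has not been excluded. Excellent AhR antagonists could thus score poorly, while compounds that happen to inhibit conversion could top the list.

The first culture round should therefore test conversion before any ranking begins. Cross vehicle, 20 µM kynurenine and 20 µM quinolinate with and without UPF648, which inhibits kynurenine 3-monooxygenase. Read CD206 around days six and ten, and confirm by mass spectrometry that the inhibitor lowers quinolinate formation. If kynurenine loses activity while quinolinate keeps it, spend the remaining weeks ranking compounds in a direct AhR reporter assay. Book the forty macrophage tests only if the response survives a verified block and then proves to need AhR.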